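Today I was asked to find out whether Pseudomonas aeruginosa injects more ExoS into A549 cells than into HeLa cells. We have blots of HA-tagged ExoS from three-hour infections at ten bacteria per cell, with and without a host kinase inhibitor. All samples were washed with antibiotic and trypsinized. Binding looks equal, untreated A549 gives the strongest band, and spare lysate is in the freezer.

My first need is an uptake measurement. Although Pseudomonas is mainly extracellular, these lines could internalize very different numbers, and ExoS from those bacteria would survive trypsin. Neither equal binding nor total colony counts would reveal that.

I'll set up matching slides in the same medium, sampling at three hours and before rounding. Surface antibody goes on first. After fixing and permeabilizing, I'll stain all bacteria in a second color, plus HA and actin. Bacteria missing the first color count as internal. About 150 cells per condition across independent runs should do.

Next I'll compare between-line ratios of ExoS, internal bacteria, and external bacteria, all per cell. The inhibitor could change uptake, so it gets separate counts. I'll plot ExoS against uptake for all four conditions and see whether the bands converge wherever uptake does.

The spare lysate can show the RalA mobility shift. More ExoS with less modification would make me doubt the band reflects delivery.

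If ExoS tracks uptake, I'll report that association, leaving additional injection unresolved. If uptake matches between lines, injection remains a fair reading.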